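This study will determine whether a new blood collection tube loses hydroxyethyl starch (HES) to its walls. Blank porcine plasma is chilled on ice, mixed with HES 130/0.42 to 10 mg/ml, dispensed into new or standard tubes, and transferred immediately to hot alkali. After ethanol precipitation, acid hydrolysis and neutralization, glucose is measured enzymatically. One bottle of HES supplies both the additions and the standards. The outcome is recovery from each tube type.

Each reading arises from the unsubstituted glucose released by hydrolysis, and converts correctly to HES when sample and standard have the same degree of substitution. That condition fails after infusion into an animal. Substitution rises, largely during the infusion itself, probably because lightly substituted material is cleaved and cleared first. Such samples need a total-glucose assay.

Here the starch is added to ice-cold plasma and processed at once. It undergoes no clearance and has negligible opportunity for cleavage, so it still matches the calibrator. The enzymatic results will be analyzed as they stand.

1. We will process standards identically to samples and fit a calibration line for each run.
2. We will subtract the unspiked plasma reading and convert the remaining signal to HES concentration.
3. We will calculate percentage recovery as 100 × measured concentration / added concentration.
4. We will report the difference in mean recovery between tube types with its 95% confidence interval.

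No second assay or substitution adjustment is planned. An upward correction would inflate recovery and could conceal real losses.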